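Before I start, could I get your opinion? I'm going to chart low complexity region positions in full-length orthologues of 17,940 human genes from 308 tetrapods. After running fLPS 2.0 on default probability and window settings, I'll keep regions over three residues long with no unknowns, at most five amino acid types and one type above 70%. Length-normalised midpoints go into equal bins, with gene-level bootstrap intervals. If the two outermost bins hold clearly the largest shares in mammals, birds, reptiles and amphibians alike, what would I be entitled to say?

The step I'd consider first is fLPS itself, since its windows and probability threshold determine which regions you find. To manufacture your pattern, though, they would have to favour both ends strongly. The same compositional test applies along the sequence, and the short, nearly pure tracts you retain are detectable internally too. Boundary effects should be small, and a region's midpoint cannot lie closer to an end than half its length, which tends to deplete the outer bins. Shuffling residues within each protein would give you an easy baseline.

The other consideration is annotation, because predicted termini are less reliable than protein interiors. However, you require full-length orthologues and exclude unknown residues, so spurious terminal repeats would have to be widespread across all four groups to explain a clear excess. That seems unlikely.

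You would be entitled to say that low complexity regions, as you define them, are concentrated near both protein termini, and that this pattern is shared across the four tetrapod groups. Report the bin shares and bootstrap intervals against the uniform expectation. Because these are orthologues, the agreement suggests a conserved pattern rather than four independent origins, and position alone won't tell you whether selection favours terminal repeats or simply tolerates them.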